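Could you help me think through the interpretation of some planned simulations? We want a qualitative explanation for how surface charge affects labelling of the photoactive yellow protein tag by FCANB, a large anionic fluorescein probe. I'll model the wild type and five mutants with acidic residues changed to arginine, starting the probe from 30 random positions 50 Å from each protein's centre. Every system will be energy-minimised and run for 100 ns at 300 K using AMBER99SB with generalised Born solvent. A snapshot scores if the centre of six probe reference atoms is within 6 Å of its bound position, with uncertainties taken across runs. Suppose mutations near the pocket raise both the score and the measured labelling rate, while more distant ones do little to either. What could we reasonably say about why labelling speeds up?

AMBER99SB and generalised Born models were developed largely around peptides, small solutes and soluble proteins. They work best when the fold is compact and the interactions of interest do not depend on individual water molecules. Your tag is a small soluble protein, and a probe approaching its surface mostly fits those assumptions, provided the probe has suitable parameters and the right charge. Continuum water can overstabilise arginine-carboxylate contacts and distort the final bound pose. However, your 6 Å criterion asks only whether the probe reaches the pocket region. To overturn the interpretation, the error would have to create the contrast between near and distant mutations. It is more likely to exaggerate that contrast, especially as the measured rates independently show the same pattern.

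The other consideration is that labelling is covalent, and your simulation contains no chemistry. A nearby arginine could lower the reactive cysteine's pKa or stabilise the transition state, and those effects would also weaken with distance. They may contribute, but your score rises without them, and replacing a negative residue with a positive one beside an incoming anion should favour association. Roughly 1 kcal/mol is enough for a fivefold change in occupancy, so no additional mechanism is needed to explain a moderate acceleration.

You could reasonably say that the results support a local electrostatic explanation: removing negative charge and adding positive charge near the pocket makes the anionic probe more likely to occupy positions from which it can react. The weak effect of distant mutations suggests that charge placement matters more than net charge. Present the score as a relative measure of access to the pocket, since it is not a rate constant or binding affinity, and it neither establishes an exact pose nor excludes a contribution from the chemical step. That is sufficient for the qualitative explanation you want.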